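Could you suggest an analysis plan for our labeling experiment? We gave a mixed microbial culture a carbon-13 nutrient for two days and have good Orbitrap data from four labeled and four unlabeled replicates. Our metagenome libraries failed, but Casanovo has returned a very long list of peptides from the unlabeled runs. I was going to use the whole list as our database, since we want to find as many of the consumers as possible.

Shorten that list first, keeping scores above 0.99. You may well end up with more correct labeled peptides. The full list contains near misses of identical mass that can steal spectra from the true sequences, even under decoy control, and deleting those hits later won't undo the theft. Search the short list with digestion switched off at a 1% false discovery rate, then quantify the label. Treat 0.99 as a lightly tested starting point. Build and search a separate database for each of a few cutoffs, and keep whichever gives the most replicated labeled peptides from believable organisms.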